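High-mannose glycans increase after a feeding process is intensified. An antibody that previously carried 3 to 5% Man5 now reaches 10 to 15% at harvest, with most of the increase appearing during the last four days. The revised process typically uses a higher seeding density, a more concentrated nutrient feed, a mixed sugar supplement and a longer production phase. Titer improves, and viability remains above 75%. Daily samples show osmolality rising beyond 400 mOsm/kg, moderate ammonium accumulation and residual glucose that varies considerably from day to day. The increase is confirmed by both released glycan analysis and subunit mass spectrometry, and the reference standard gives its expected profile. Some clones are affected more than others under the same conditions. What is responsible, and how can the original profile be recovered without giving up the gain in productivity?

The likeliest cause is high osmolality combined with longer culture, which impairs Golgi processing, especially in clones with little spare GnT-I capacity. Check the sugar supplement first, though, because any mannose in it can raise Man5 and is easily replaced with glucose. Glucose dips between feeds come next, followed by ammonium.

Keep the high seeding density, but feed continuously to demand, holding glucose at 2 to 4 g/L and osmolality below about 380 mOsm/kg. Trim glutamine and asparagine to limit ammonium.

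To separate the causes, split a sensitive clone's culture before the rise into unchanged, leaner feed, mannose-free, steady glucose and 0.5 to 1 µM added manganese arms, measuring Man5 and titer daily. If these fall short, harvest two days earlier, or preserve output with perfusion or a less sensitive clone.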